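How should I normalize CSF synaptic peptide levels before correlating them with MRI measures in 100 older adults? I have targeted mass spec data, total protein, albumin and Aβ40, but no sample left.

Use log2 peptide levels, normalized to heavy internal standards if you have them, with log Aβ40 as a covariate alongside age, sex and batch. Aβ40 captures much of the shared variation in brain-derived protein concentrations, and adjusting avoids the spurious correlations that ratios can create. Check run-order drift first, and average concordant peptides from each protein.

Also report results without Aβ40, because it partly reflects synaptic activity and may remove real signal. If amyloid angiopathy is likely, the median of stable, nonsynaptic brain-derived peptides in your panel is a better reference.

Total protein and albumin mainly reflect blood-derived protein, so keep them for sensitivity analyses. Add intracranial volume for volumetric outcomes.

Large ventricles may dilute peptides while inflating diffusivity through CSF contamination. For diffusion outcomes, report each protein's slope with and without ventricular volume, residualized on intracranial volume, since this adjustment can also remove real degeneration.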